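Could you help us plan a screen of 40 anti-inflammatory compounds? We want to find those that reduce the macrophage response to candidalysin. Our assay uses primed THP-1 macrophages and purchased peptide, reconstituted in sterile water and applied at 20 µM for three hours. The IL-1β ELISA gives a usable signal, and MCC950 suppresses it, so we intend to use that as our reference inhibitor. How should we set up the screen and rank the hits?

The usual approach is to rank compounds in your existing assay, but that could select inhibitors of a particle response. In water, candidalysin largely remains as microparticles, which understate its activity and can activate NLRP3 when engulfed. Settle the stimulus first.

1. Dissolve fresh powder directly in neat DMSO at 1 mM, using 302 µL per mg of net peptide. Adding DMSO to your aqueous stock will not reliably rescue it.
2. Pilot 0.1–10 µM for three hours, measuring IL-1β and LDH. Keep total DMSO, including that from compounds, at 1% in all wells, and confirm tolerance.
3. Choose a dose on the rising curve, probably around 1 µM or below.
4. Inspect working dilutions beside vehicle at 200×. Microparticles should be absent.
5. Retest both preparations after one hour with 2 µM MCC950, including a nigericin control. Inhibition confined to the particulate preparation suggests an artefact and makes MCC950 an unsuitable reference.

Laboratories report mixed results, so let this pilot decide. Then rank compounds by percentage reduction in IL-1β against vehicle, excluding those that damage cells on their own.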